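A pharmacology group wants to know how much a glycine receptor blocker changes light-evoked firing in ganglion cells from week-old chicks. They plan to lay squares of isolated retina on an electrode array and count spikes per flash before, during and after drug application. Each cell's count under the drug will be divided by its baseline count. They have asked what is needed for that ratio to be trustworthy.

The ratio measures the drug only if the tissue otherwise stays unchanged. In chick retina, corners tend to trigger spreading depression, a depolarising wave that suppresses firing across the piece. A wave during treatment therefore mimics inhibition, while one during baseline can mimic enhancement. Averaging cells cannot help, because they share the wave. It follows that the squares should go. Cut a rounded piece, 2–3 mm across, from retina that has never folded, going smaller if necessary. Leave no notch, and confirm stable flash responses before adding the blocker.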